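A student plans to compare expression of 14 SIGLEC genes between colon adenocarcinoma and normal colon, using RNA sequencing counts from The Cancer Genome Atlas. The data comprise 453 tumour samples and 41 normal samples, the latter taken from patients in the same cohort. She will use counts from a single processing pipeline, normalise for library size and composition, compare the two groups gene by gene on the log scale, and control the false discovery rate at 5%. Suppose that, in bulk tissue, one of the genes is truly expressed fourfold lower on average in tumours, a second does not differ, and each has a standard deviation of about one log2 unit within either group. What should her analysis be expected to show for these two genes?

A fourfold reduction is a difference of −2 on the log2 scale. With a standard deviation of 1, the standard error of the difference between group means is √(1/453 + 1/41), or about 0.16.

Most tumours have no matched normal sample, so could differences between people imitate an effect of cancer? That variation is already included in the stated standard deviation, and it averages down across samples. To create a bias, the 41 donors would have to differ systematically from the other patients, and they come from the same cohort. Pairing might improve precision, but it is not needed to detect an effect of roughly 12 standard errors.

The first gene should therefore show a log2 fold change near −2, typically between −2.3 and −1.7 (about three- to fivefold lower in tumours), and remain highly significant after correction across 14 genes. The second should lie near zero, usually within ±0.3, and be non-significant, with a chance of a false positive of about 5% or less.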